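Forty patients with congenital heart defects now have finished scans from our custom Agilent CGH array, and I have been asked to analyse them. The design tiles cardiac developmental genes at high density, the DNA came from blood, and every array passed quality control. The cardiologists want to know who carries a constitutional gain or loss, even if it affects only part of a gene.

Real non-mosaic variants shift probes nearly a whole copy, however short they are, while artifacts are often long and shallow. ADM-2 rewards length, so threshold 8 could cost me half my true calls. I will use 6, allowing two-probe intervals with absolute mean log2 ratios above 0.3. Then I will require a third of the probes (two in three-probe calls) to reach +0.5 or −0.8, and inspect every profile, including uncalled targets. These cutoffs are only lightly tested, so I will try them on small confirmed variants first.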